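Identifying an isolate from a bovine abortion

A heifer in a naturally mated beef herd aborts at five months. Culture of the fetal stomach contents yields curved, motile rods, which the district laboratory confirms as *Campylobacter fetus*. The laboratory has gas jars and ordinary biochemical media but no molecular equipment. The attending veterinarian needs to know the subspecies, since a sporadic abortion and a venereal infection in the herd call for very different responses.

The distinction rests on how much glycine the organism tolerates. Tradition assigns anything growing at 1% to subsp. *fetus*, yet subsp. *venerealis* can withstand as much as 1.1%. A single plate can therefore conceal notifiable bovine genital campylobacteriosis. Require growth above 1.1% before naming subsp. *fetus*.

1. Pour blood agar with 0, 10, 11, 12, 13 and 15 g of glycine per litre, giving 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Count the blood as part of the litre, because only 1 g/L separates the deciding plates.
2. Adjust a fresh suspension to McFarland 1 and inoculate two plates at each level.
3. Treat genetically typed strains of *fetus*, classical *venerealis* and *venerealis* biovar intermedius in the same way.
4. Incubate microaerobically at 36–37°C for about three days.
5. Examine the controls first. All must grow on the plain agar, and only *fetus* should grow beyond 1.1%. Then note the last concentration at which the isolate grows clearly.
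6. Test for selenite reduction and for H2S production in cysteine medium. Growth at 42.5°C is too variable to be useful.

| Growth beyond 1.1% | H2S and selenite | Presumptive result |
|---|---|---|
| Present | Both positive | Subsp. *fetus* |
| Absent | Both positive | Biovar intermedius |
| Absent | Both negative | Classical *venerealis* |

Notice that only the glycine result separates the first two rows. Faint growth at the boundary, or a pattern outside the table, calls for repetition or referral.

List the concentrations on the report. Send any presumptive *venerealis*, and any result bearing on breeding certification, for genetic confirmation. The cutoff has had little independent checking, and the series above is a practical choice that has not been validated. The controls show whether it works on your agar, but occasional confusion between *fetus* and intermedius remains possible in either direction.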